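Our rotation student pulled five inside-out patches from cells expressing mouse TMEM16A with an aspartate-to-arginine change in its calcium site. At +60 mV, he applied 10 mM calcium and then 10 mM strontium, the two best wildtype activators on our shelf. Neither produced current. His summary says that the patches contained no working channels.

That conclusion does not follow, because one mutation can disable activation by both ions. Choose the control for how little the mutation affects it, regardless of its wildtype potency. Cadmium is about a thousandfold weaker than calcium on wildtype, yet it can open mutants that fail both his tests, and it requires no introduced cysteine. He should repeat the calcium series and finish with 10 mM CdCl₂ without chelator. A reversible current, absent from untransfected patches, would reveal working channels with impaired calcium activation. Another flat trace would be inconclusive.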